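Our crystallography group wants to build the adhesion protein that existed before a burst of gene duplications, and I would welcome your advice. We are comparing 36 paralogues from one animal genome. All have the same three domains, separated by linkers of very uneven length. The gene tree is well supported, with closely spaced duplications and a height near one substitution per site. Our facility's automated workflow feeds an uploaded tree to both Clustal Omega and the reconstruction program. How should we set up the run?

Separate the workflow's two uses of your tree. Reconstruction needs it, but Clustal Omega may give a poorer preduplication ancestor when guided by it. Rapid duplications followed by long, indel-rich divergence pose the same problem as an ancient species radiation: the true guide tree can help Clustal Omega or PAGAN at younger nodes and hurt at the base.

Because you have several domains, replace the alignment stage with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which is generally stronger at the root. Prepare a companion alignment in PRANK with the gene tree supplied, as that program profits from it. Turn off automatic trimming. For each alignment, run marginal reconstruction on the gene tree and infer indels by likelihood.

Before designing constructs, line up the two ancestors and label their differences as uncertain. Inspect unusually long linkers closely. Underalignment leaves equivalent residues in different columns, probably adding residues that never existed, and it seems more damaging than overalignment.

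Real paralogues may not follow rankings drawn from simulation, so settle a close decision by simulating on your gene tree and comparing recovery of the basal node.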